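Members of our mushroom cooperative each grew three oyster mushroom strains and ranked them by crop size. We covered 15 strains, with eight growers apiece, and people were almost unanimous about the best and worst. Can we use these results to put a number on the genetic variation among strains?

You would naturally estimate strain scores from the ranks, then fit a random-effects model with inverse-variance weights. However, near-unanimous winners and losers get huge variances and negligible weight, so genetic standard deviation tends to come out low.

Keep those strains and add growers. Aim for about 30 per strain if genetic standard deviation is under twice the residual one, and possibly over 100 otherwise. These targets are approximate, so simulate and reanalyze your design, including spreads larger than your estimate. Until that recovers the true spread, report only the order.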